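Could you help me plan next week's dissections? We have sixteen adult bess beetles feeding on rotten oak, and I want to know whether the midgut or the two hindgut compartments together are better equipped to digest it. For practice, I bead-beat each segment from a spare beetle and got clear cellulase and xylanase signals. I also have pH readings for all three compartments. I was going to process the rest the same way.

Add one separation before bead beating. Much of the midgut's enzyme may sit in its tissue, probably beyond the oak's reach, and including it can make the midgut lead falsely.

Cut each compartment open in cold buffer at its pH, opening the peritrophic membrane too. Flush fluid and every particle into one tube, without scraping, and put the wall in another. Assay each tube's supernatant and detergent-extracted pellet, and add the two. Compare midgut contents against combined hindgut contents per gram of beetle. Report walls separately to show how much this matters in your species.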